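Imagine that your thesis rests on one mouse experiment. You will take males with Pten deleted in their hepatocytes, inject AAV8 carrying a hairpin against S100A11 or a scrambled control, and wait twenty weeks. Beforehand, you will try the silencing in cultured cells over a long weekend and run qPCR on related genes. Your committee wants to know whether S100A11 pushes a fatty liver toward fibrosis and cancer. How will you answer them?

Start by putting protein from those very livers on a gel and probing for S100A10. One month into this treatment, some of that protein is gone, and at five months it is still depressed. Your weekend culture won't show this. Nor will qPCR, because the message stays put, just as you would expect if the likeliest account is right and the loss comes after transcription.

Why should your committee care? Silence S100A10 in fatty liver and you get less diet-induced fibrosis but more tumors. If your accidental depletion does the same, it makes the fibrosis result look better and covers up a decline in tumor count. If it is too mild to matter, the outcomes belong to S100A11. Your two groups cannot tell you which.

So take seven or eight mice from each group at a month, and as many at twenty weeks. You need both dates, since about half the knockdown can be gone by week ten. Use 10 µg of protein, a 15% gel, and antibodies specific for each of the two proteins. Measure the two messages alongside. And size the tumors as well as counting them, because this treatment roughly halves their volume while their number shows no clear change.

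Now read your blot. With S100A10 steady, carry on against the scrambled control. With S100A10 down, reach first for a different hairpin. If the original was hitting something unintended, you may get equal silencing with S100A10 intact, and then you switch. If the liver is gradually responding to the shortage of S100A11, the loss will follow you.

When it persists, add mice with S100A10 restored during knockdown, and mice with only S100A10 silenced. Look at fat in that last group yourself, because labs contradict one another on whether it rises or falls.

Tell your committee what the treatment did, and name S100A11 as the cause only for effects that remain with S100A10 in place.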